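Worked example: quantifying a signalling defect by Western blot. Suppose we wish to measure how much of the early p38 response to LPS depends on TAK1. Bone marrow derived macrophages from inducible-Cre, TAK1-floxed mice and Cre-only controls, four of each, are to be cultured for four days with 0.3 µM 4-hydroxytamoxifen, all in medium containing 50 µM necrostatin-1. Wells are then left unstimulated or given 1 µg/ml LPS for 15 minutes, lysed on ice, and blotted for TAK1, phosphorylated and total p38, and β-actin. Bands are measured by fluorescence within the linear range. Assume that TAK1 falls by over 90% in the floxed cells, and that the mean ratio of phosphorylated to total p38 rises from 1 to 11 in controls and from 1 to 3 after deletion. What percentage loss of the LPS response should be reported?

Report an 80% loss of the LPS-induced p38 response at 15 minutes.

The response is the rise above the unstimulated baseline. Controls rise by 11 − 1 = 10 units and deleted cells by 3 − 1 = 2, so the loss is (10 − 2)/10 = 80%. Comparing the stimulated values directly would give 73%, which wrongly counts basal phosphorylation as part of the response.

Both groups share Cre, 4-hydroxytamoxifen and necrostatin-1, so the difference can be attributed to TAK1 deletion. The remaining 20% could reflect residual TAK1 or another route to p38. Calculate the rise for each mouse, and report the loss with a confidence interval based on four mice per group.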